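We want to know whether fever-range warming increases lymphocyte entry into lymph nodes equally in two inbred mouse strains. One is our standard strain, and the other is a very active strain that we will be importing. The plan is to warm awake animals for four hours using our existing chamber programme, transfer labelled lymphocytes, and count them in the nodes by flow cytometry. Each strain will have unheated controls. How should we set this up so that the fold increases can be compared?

Your fold increases are comparable only when both strains reach the same body temperature, and one programme may not deliver that. Young adult C58/J males reach 39.5 °C with the chamber at 33.5 °C, about 5 °C below what C57BL/6J males need. At the C57BL/6J setting they can exceed 40 °C, although they are cooler at rest. If movement supplies that extra heat, your active strain could behave similarly, but even a placid strain would need checking.

1. Agree a removal temperature with your veterinarian, and define the target as 39.5 ± 0.5 °C.
2. Arrange to measure each animal. One option is a subcutaneous transponder, implanted at least three days ahead.
3. Warm two or three imported mice alongside your standard strain at about 33.5 °C. Read them more often than every 20 minutes, and remove any that reach the limit.
4. Raise the chamber in small steps only if the imported mice level off below target. If they run hotter than your standard mice, try giving them their own lower setting first.
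5. Confirm that the chosen setting keeps every mouse in range over a full four-hour session. Keep your existing programme for the standard strain.
6. In the experiment, read temperatures every 20 minutes. A workable routine is to inject 0.5 ml of saline at zero, two and four hours, including in unheated controls, and then cool through 32 °C, 28 °C, 23 °C and room temperature for 20 minutes each.
7. Keep transfer and collection times identical across groups. Divide each heated group's labelled-cell count by that of its own strain's controls, and test the strain-by-heating interaction on log counts.

Report air and body temperatures for both strains, since matching one may mean a difference in the other. Hold off on the cell transfers until the temperature records show that both strains stay in range.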